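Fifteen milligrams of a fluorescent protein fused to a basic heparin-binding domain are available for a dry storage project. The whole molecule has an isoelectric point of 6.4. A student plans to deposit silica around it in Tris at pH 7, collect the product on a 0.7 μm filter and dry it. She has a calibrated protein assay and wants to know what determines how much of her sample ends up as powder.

Recovery requires two events: protein must associate with silica, and the particles must grow large enough to collect. Silica is anionic, so positive protein charge probably helps both. This fusion is slightly negative at pH 7, despite its basic domain. In Tris, its particles may stall at tens of nanometres and pass straight through the filter.

She should therefore start with 50 mM glycine at pH 7.4, free of Tris and additives, while monitoring its poorly buffered pH. Almost complete capture is possible, but that rests on sparse observations and does not follow from the charge argument.

To test it, she should react 1 mL portions at 1 mg/mL with prehydrolysed tetraethyl orthosilicate at 1:50 in glycine, Tris, and Tris containing 20 mM calcium chloride, alongside protein-free blanks. After an hour, she should pellet them at 14,500 × g and wash with water.

Solid can form with little protein inside, especially with magnesium, so only a protein balance is informative. Conservation of mass gives capture = 1 − (supernatant protein + wash protein)/input, all in milligrams. She should scale up the highest and assay the filtrate to confirm retention.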